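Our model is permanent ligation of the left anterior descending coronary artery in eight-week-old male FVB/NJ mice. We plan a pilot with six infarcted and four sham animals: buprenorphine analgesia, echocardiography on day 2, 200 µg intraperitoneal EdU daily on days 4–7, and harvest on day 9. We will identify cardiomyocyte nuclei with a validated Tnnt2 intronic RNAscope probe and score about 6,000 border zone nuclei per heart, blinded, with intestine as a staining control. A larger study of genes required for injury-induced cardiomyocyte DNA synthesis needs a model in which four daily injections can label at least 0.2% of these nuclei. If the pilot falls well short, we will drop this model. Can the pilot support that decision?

To drop the model, you need a low count to mean that four injections cannot reach 0.2%, which requires real infarcts, working detection, enough nuclei and suitable timing.

Day 2 echocardiography will establish injury. The intestine checks EdU delivery and staining, and the validated intronic probe addresses confusion with neighboring nonmyocyte nuclei. At 0.2%, you would expect 12 positive nuclei per heart, or 72 across six. Even if two mice die, an expected 48 is readily distinguished from the 12 you would get at 0.05%, provided the hearts are reasonably consistent.

That leaves days 4–7, and nothing you describe establishes that this is when cardiomyocyte DNA synthesis peaks in these mice. The first week covers the main proliferation of fibroblasts and endothelial cells, but cardiomyocytes need not follow that schedule. Their DNA synthesis, much of it polyploidization, may follow the wall stress and hypertrophy that continue into the second week and beyond.

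Could your schedule catch a later response anyway? Injected EdU is available for only a few hours at most, so waiting until day 9 adds no labeling time. A nucleus entering S phase on day 8 or day 12 will be missed, while the intestine still stains perfectly. Brief exposure is itself a fair test, since your larger study also uses four injections. However, your requirement does not fix which four days, so you could reject a usable model with every control behaving.

As designed, the pilot can accept the model, but a low result would reject only this schedule. Add infarcted groups given the same four injections on days 8–11 and 12–15, each harvested two days after its last dose, and drop the model only if all three windows fall well short.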